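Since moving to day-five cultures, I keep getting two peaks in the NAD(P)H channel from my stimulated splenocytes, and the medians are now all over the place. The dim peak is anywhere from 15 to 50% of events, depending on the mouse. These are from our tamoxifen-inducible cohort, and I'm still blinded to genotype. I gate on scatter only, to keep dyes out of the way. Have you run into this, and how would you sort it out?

The dim peak is most likely dead or dying cells, which lose NAD(P)H, accumulate by day five and leak through scatter gates. Backgate it in your existing files, looking for lower forward and higher side scatter.

Next run, add a far-red viability dye such as DRAQ7, with a dye-free tube to confirm that your autofluorescence channels are unaffected. If the peak disappears, take medians from live singlets. If it survives, suspect small, unactivated lymphocytes beside bright blasts, check with APC-conjugated CD25, and report the populations separately. Should death be heavy, feed on day three or harvest earlier.

Fix the gates before unblinding, and record each mouse's dead fraction, since survival could be your phenotype.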